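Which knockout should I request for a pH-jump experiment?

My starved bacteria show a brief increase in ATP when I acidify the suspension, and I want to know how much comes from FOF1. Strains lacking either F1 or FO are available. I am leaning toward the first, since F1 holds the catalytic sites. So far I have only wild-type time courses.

Request both, because you cannot tell from the genotype which will make a usable blank. After starvation, cells without F1 may be poor at making ATP even by glycolysis, so they could stay flat whatever caused the wild-type increase. Cells without FO can use glucose normally and still show a smaller rise after acid. Relying on F1 alone could assign that remainder to the synthase.

Grow and starve all three strains alike. Divide each batch three ways, giving one portion acid, one a mock addition and one 5 mM glucose, which yields ATP without the synthase. Express ATP per biomass, and define the response R as the change from time zero minus the mock's change.

Set aside any mutant whose glucose response is well below wild type. For one that responds normally, R(wild type) − R(mutant) after acid provisionally estimates the ATP requiring intact synthase. Report its residual rise as unexplained. If both fail, leave the share unquantified.

Evidence for these mutant behaviors is limited, so let your own glucose results choose the strain.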